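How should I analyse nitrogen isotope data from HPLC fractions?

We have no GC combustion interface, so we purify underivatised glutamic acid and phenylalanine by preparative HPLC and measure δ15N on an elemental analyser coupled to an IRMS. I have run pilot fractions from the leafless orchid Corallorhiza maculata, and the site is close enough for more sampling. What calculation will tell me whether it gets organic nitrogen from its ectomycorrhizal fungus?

You need each amino acid's enrichment over nearby autotrophs and over the fungus, so orchid fractions alone will not do.

You may have seen trophic position calculated from glutamic acid (Glu) and phenylalanine (Phe) as (Glu − Phe + 8.4)/7.6 + 1. That works when Phe passes from food to consumer almost unaltered. In plants like yours, allow for Phe ending up about 10–20‰ above the fungus, with little shift in Glu. This offsets the Glu increase that occurred in the fungus and produces an ordinary plant's score. The cause is biological, so it applies to HPLC fractions too.

1. Put standards through your whole procedure and collect complete peaks, since partial collection can alter isotope ratios.
2. Return to the site and sample the orchid with several autotrophs in each of a series of roughly 2 × 2 m plots. These neighbours are indispensable.
3. Keep organ and age consistent, ideally using young, uncolonised shoots. Woody fruiting stems may inflate both values.
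4. Work out ε = δ15N(orchid) − mean δ15N(autotrophs in that plot) for the Glu fraction, then for the Phe fraction.
5. Work out orchid minus fungus for both. Use pure fungal material if possible, or densely colonised rhizomes as a crude stand-in. The last resort is autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, which cannot count as independent evidence.

Look for two positive ε values well outside the spread of the references, together with a bigger step from fungus to orchid in Phe than in Glu. That combination supports organic uptake. Your guild tends towards ε in the mid-teens, but there is no cutoff, and either ε may be higher. Near-zero values lend no support, although mineral uptake can mask a contribution.

Few plant–fungus pairs underpin this, and the mechanism is untested. Verify that measured fungi score roughly 2–3 on the trophic formula, and cross-check with bulk δ13C, δ15N and nitrogen content. Only tracers can prove transfer, and these enrichments reveal neither carbon supply nor how dependent the orchid is.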